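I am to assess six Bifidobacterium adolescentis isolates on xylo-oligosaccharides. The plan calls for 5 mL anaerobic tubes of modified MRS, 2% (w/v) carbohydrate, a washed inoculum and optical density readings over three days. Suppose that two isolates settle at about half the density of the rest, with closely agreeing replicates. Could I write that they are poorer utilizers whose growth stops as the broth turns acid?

I would have one point on each dose curve, far toward the high end, and I would be assuming that the curve never bends back. Yet turning something up often helps only until an opposing effect takes over. Blood centrifugation comes to mind: moderate spins remove platelets that inflate a plasma lipid measurement, while longer, harder spins lift it slightly again, possibly by squeezing red cells.

What I am turning up is carbohydrate. My two laggards might simply peak at a lower dose, in which case I would be describing my recipe and calling it their limitation. Agreement between tubes would not reveal that.

I know that rising 2′-fucosyllactose can depress the final biomass of a B. infantis strain, by close to half at 2%, and that no cause is established. With a different species and sugar, this is only grounds for checking, but I can't write either claim yet.

I'll grow both isolates and a good utilizer at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, in triplicate for 72 hours. A simple acid ceiling should make yield rise and then stay flat. If it falls instead, I'll measure pH and residual sugar, repeat the peak independently, and grade on that value with its concentration stated.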